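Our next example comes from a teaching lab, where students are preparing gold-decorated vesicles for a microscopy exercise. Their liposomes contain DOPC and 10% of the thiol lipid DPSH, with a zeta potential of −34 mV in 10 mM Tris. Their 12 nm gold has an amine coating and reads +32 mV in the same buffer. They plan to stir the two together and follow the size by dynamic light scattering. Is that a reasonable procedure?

Yes, it is. Direct mixing runs into trouble when both partners are negative, as with citrate gold and DPSH membranes in low salt, because repulsion prevents contact. This gold is positive, so the vesicles already attract it. The students should stir the suspensions together for about two hours at room temperature, trying several ratios to avoid clumping. They should then compare each mixture with the two stocks, looking for modestly larger vesicles in one narrow population with no separate gold peak. That supports attachment, although size cannot identify the bond responsible.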